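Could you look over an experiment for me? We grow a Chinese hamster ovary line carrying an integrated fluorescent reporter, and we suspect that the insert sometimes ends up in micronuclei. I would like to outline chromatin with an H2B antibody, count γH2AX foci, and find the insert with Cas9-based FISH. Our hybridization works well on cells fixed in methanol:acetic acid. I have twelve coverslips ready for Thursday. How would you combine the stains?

The usual approach is to fix for FISH and then add antibodies, but the acid removes much of the histone you want to see. Give your cells five minutes in methanol at −20°C, block, and complete the primary and secondary incubations. Then refix in methanol:acetic acid and hybridize. Skip formaldehyde, since the bound stain persists without it. Focus numbers should hold, though images may lose contrast and measured overlap. Not every lab finds this, so compare your finished slides with methanol-only ones, and check that H2B follows the DNA stain.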